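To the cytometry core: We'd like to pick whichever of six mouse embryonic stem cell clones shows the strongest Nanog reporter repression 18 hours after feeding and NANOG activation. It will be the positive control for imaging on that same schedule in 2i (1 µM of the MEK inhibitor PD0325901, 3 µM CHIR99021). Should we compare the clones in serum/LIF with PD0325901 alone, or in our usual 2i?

An overnight response under an inhibitor raises the possibility of lingering activity, which causes trouble if you conclude that the response doesn't need the inhibited pathway. In 2i, CHIR can restore phosphorylated ERK from about 8 hours, making Nanog autorepression look ERK-independent. Findings vary by lab, so anyone making that claim should test PD alone and check suppression by blotting.

You, though, only need the clone that responds best under your imaging conditions. ERK may well contribute, but it will contribute during imaging too, so the choice stands either way. Use your usual 2i, send induced and uninduced samples of each clone, and we'll rank them by repression.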